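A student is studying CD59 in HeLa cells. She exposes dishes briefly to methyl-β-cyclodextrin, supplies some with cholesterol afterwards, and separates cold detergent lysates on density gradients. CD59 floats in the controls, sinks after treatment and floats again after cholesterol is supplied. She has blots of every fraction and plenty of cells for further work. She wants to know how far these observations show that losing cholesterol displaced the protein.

Flotation reflects the packing of several lipids, and cyclodextrin can extract more than one of them. A sinking band could therefore follow loss of cholesterol, phosphatidylcholine or sphingolipids. Since added cholesterol increases membrane order, it might rescue any of these losses. Rescue cannot distinguish them, and a cholesterol assay sees only one. The procedure follows from this ambiguity.

1. Cells may recover unaided, so prepare time-matched recovery dishes beside vehicle, treated and add-back dishes, in at least three independent experiments.
2. Detergent would itself remove lipids, so omit it when preparing membranes for analysis. Wash and disrupt the cells, remove nuclei, and spin at 100,000 × g for one hour. Blot total CD59 and flotillin to separate movement from loss.
3. Every candidate needs measuring, which makes this the decisive step. Assay protein and cholesterol, extract with chloroform and methanol, and quantify phosphatidylcholine and sphingolipids by mass spectrometry in all conditions.
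4. Losing one class inflates the percentages of the others, so use lipid per milligram of protein. The fraction remaining is treated/vehicle, and the fraction lost is thus 1 − treated/vehicle.
5. Displacement can occur with bulk cholesterol unchanged, so run the gradients regardless. For CD59 and flotillin, divide buoyant signal by the sum over all fractions.

If cholesterol alone falls, and add-back returns it and CD59 to baseline, cholesterol loss is a supported cause. If other classes fall or go unmeasured, she has shown cyclodextrin sensitivity and reversal by cholesterol loading. Excess cholesterol or persistently low companion lipids after add-back could indicate compensation. Reducing cholesterol synthesis provides an independent test.

Evidence for this pattern is limited and inconsistent across laboratories, and such treatments often do remove substantial cholesterol. She must check her own cells, remembering that bulk assays can hide a loss confined to the plasma membrane.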